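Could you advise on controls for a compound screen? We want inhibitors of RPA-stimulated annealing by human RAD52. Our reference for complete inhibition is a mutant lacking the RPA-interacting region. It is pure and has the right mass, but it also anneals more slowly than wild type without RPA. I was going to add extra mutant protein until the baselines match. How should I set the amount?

Set the amount only after matching ring forms. Equally pure RAD52 stocks can contain different proportions of open and closed rings, and your deletion can push toward closure. Closed rings tend to anneal poorly, bind ssDNA some tenfold more weakly and show no RPA stimulation. Adding protein would leave that mismatch in place, and excess RAD52 itself inhibits annealing.

Not every lab obtains open rings, so begin by seeing what you have. Apply each stock to Resource S in 25 mM HEPES pH 7.0 with reductant and run a 0.2–0.6 M NaCl gradient. Assign the peaks from electron microscopy class averages, expecting open before closed. To isolate them, pause the gradient at the first peak for five column volumes, resume, and gel-filter each pool separately.

Use equal concentrations of open rings, taking ten subunits as one ring. Retest with and without RPA on 70-nucleotide strands in magnesium buffer. If the baselines converge, ring distribution probably explained the gap. RPA can actually inhibit this mutant, so include open wild type without RPA as your unstimulated reference.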